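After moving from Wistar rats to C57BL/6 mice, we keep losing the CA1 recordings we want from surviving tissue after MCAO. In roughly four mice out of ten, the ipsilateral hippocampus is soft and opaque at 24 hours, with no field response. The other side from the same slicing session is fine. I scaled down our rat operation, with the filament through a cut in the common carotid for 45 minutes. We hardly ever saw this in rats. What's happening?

You're most likely infarcting the hippocampus by cutting off its posterior cerebral artery supply, since your entry route closes the common carotid. C57BL/6 mice often have tiny or absent posterior communicating arteries, so the basilar circulation can't compensate as it usually does in Wistars. That anatomy varies between animals and sides, which fits four in ten, and the healthy opposite side clears your slicing.

Enter through the external carotid stump and leave the common and internal carotids open throughout occlusion, as even temporary closure can starve the hippocampus. Tie the pterygopalatine artery until withdrawal, or collateral flow can weaken the MCA insult. Also check the filament coating, because a long sleeve covers the posterior cerebral origin even with the carotid open. Try about 1.5 mm of silicone with a 0.21 to 0.23 mm tip for a 25 g mouse, advanced about 9 to 10 mm from the bifurcation. Hold temperature at 37°C, and drop to 30 minutes if losses persist.

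An open carotid may not help in every lab, so stain a spare slice from each mouse with TTC before and after switching. Pale hippocampus, often with thalamus, indicates posterior infarction and should become rarer. Ink perfusion in a few animals will show the communicating arteries. Doppler over MCA cortex won't warn you.

If you need CA1 reliably spared, switch to distal MCA occlusion, accepting a mainly cortical infarct. Either way, log the lost hippocampi by group, since your current recordings probably favour mice with better collaterals.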